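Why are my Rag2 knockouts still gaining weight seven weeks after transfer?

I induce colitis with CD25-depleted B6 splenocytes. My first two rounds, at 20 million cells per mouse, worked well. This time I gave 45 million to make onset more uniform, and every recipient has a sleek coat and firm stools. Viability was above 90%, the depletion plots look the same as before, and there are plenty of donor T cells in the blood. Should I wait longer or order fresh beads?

Go back to about 3 million CD4+CD25− cells per mouse, or roughly 20 million splenocytes. The increase itself is the likeliest cause.

Identical depletion plots show identical proportions, but regulation is rebuilt in the recipient according to absolute numbers. With around 6 million conventional CD4 cells, plus B cells and the CD25−Foxp3+ cells that beads miss, converted Tregs can accumulate and keep mice well for months. Neither waiting nor fresh beads is likely to help.

Stain your next inoculum for CD4, CD25, Foxp3 and CD19, and multiply each fraction by the viable cells injected. With that many T cells, 10 million B cells and about 1% Foxp3+ cells among CD4 cells suffice for protection. If you need a large T cell dose, remove the B cells.

Take colons from the current mice, since weight gain does not exclude colitis. The threshold rests on limited evidence, so check it by running both doses together, with blood Foxp3 staining on days 14 and 28 and histology around day 28.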